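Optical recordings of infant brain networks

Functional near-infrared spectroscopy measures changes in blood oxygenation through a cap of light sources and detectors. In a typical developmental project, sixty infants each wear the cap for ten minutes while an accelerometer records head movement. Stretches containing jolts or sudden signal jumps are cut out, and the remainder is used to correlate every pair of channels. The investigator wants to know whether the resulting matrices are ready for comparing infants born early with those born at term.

The customary check correlates each connection with average movement in the retained recording, but that average omits the worst episodes and ignores how much was cut. Two infants can have identical averages although one supplies nine minutes and the other three. The shorter record gives noisier, possibly biased connectivity.

Therefore, test the number of samples removed and the proportion retained as well. With equal recording lengths, these two tests are equivalent. Within each site, correlate each measure with every connection across infants, then permute the measure to generate a null distribution. The overlap is the integral of the smaller of the two densities, and it should exceed 95% for every measure.

Any failure calls for revisiting artefact correction and inspecting recordings. Exclude corrupted records and extremes, such as retention more than three interquartile ranges below the first quartile, then retest. Settle this before comparing groups, and report overlaps before and after exclusions.

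The cutoff is a convention borrowed from fMRI, so also plot the observed and null curves to judge any shift directly.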